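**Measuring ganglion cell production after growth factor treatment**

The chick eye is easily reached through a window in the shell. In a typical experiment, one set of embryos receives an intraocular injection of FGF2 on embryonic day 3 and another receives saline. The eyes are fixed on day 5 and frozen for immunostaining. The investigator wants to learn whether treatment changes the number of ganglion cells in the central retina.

Count nuclei that contain Islet1 and lack Prox1. The traditional labels, neurofilament-M and RA4, appear temporarily in precursors of every neuronal class, so they report mixed young neurons. A migrating profile or vitreal location is equally inconclusive.

Select embryos of equal Hamburger–Hamilton stage. Because differentiation spreads outward, prepare 10 µm sections at one set position, 50–600 µm from the optic nerve head. Label with DAPI, mouse anti-Islet1 starting at 1:50, and rabbit anti-Prox1 at 1:5,000. Examine thin optical sections from the ventricular to the vitreal surface, rejecting double-positive nuclei as horizontal cells. Hu C/D (1:100) may substitute for Islet1 if used throughout.

A growth factor may hasten development. If it does, or if collection slips to day 6, also reject cells positive for choline acetyltransferase or compare against Brn3a, since cholinergic amacrine cells otherwise enter the count.

Support for these criteria comes mainly from colocalization, so regard the totals as estimates and test each group for unwanted overlap with AP2α. From day 7, a more specific marker must be validated.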